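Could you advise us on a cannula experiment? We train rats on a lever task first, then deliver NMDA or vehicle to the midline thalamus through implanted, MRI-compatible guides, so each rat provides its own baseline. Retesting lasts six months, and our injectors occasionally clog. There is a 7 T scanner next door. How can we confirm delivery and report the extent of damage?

Take T2-weighted images an hour after infusing, when the bright area is well defined and widest. Failed deliveries should resemble vehicle, showing hardly anything. Use this only to judge success, because the area's volume overshoots final damage about fivefold.

After retesting, stain for NeuN, trace the zone lacking neurons on every fourth 40 µm section, and multiply total area by 0.16 mm. Routine low-power cresyl violet outlines find around half the damage, and less by six months.

Experience elsewhere varies, so validate your cutoff and compare stains in your first cannulated rats.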